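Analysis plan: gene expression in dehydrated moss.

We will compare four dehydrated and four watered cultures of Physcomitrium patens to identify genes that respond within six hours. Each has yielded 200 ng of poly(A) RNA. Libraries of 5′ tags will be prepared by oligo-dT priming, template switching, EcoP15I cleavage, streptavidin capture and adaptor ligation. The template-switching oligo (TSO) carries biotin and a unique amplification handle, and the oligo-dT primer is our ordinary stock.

The stock oligo-dT has a free 5′ end, and such primers can produce byproducts that carry their sequence through bead selection into the reads. We will therefore replace it.

1. Both the oligo-dT primer and the TSO will carry 5′ biotin-TEG and be used at about 1.2 µM each. The modification suppresses these byproducts. It also brings poly(A)-end fragments onto the beads, but those have no TSO handle and should fall behind during the final PCR.
2. Because the benefit is thinly documented and of unknown size, we will sequence a pilot first. Before any filtering, we will report the proportion of reads matching the primer or its reverse complement.
3. Where untranslated regions are poorly annotated, we will extend gene models over observed tag peaks, stopping short of same-strand neighbors. Otherwise a large share of tags may go unassigned.
4. Expression will equal 1,000,000 × gene tags / all mapped tags, with no length correction.
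5. We will confirm selected dehydration responses by qRT-PCR, giving fold changes more weight than absolute levels.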